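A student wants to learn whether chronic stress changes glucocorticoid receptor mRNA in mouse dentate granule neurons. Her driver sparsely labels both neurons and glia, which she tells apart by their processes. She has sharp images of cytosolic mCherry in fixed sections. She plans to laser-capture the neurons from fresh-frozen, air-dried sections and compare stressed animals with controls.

**1. What must she settle before comparing expression?**

She needs a label that survives processing. Without fixation, soluble mCherry vanishes as sections thaw and dry, apparently through damaged membranes. Her fixed images cannot predict this, and a nuclear label would conceal the processes.

**2. How should she obtain the right cells?**

Both groups should express a direct multipass transmembrane fusion, such as eNpHR3.0-YFP without a 2A or IRES, in about 10% of cells. Dendrites then remain visible in 10–12 µm sections after five minutes of drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. After confirming this on unfixed slides, she should capture 100–300 somata per mouse, lyse within about an hour, amplify the RNA and verify neuronal markers.

**3. What if every labeled cell were a target?**

Somata would suffice, so she should first try her current reporter with fresh embedding and sections kept frozen until rapid dehydration. This can preserve tdTomato and EGFP, but she would have to check mCherry herself.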